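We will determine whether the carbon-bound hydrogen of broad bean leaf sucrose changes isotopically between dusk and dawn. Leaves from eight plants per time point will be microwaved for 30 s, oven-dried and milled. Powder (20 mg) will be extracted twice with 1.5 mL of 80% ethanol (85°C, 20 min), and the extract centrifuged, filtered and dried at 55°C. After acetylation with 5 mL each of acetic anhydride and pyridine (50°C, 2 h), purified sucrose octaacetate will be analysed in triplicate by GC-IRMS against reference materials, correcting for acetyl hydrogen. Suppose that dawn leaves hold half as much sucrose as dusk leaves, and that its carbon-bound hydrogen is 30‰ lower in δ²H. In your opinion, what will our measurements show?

The step I would examine first is the hot extraction. Sucrose's eight hydroxyl hydrogens exchange rapidly, but acetylation removes them. Its fourteen carbon-bound hydrogens are effectively inert for 40 minutes in near-neutral ethanol at 85°C, since sucrose has no free carbonyl through which to enolise, and microwaving should already have stopped the enzymes. Selective recovery is also implausible. Your powder holds roughly 0.2–2 mg of sucrose, while 3 mL of hot solvent can dissolve tens of milligrams or more. Dissolution barely discriminates between isotopologues, so even incomplete recovery would not approach 30‰.

Could the twofold difference in sucrose affect acetylation? You supply about 50 mmol of anhydride against roughly 0.1–0.2 mmol of extracted hydroxyl groups. With that several-hundredfold excess, any acetyl fractionation should be the same at both times, provided you use one reagent batch.

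The added hydrogen does dilute the signal. Only 14 of the octaacetate's 38 hydrogens come from sucrose, so 30‰ becomes about 11‰. A rough instrumental precision of 2–3‰ becomes 5–8‰ after correction. Allowing around 10‰ of variation between plants, eight per group gives a standard error on the difference of about 5–6‰, comfortably below the effect.

I expect your measurements to show the real change: dawn octaacetate about 11‰ lower in δ²H, and dawn sucrose about 30‰ lower after acetyl correction. Halving the sucrose should still leave ample material for triplicate injections, so simply adjust the final volumes to give comparable peak sizes.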